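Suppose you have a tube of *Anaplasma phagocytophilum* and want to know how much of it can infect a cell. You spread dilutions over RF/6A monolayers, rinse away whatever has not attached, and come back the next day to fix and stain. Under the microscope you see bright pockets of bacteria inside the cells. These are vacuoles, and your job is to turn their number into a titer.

Now consider what happened while you were away. At roughly eighteen hours, vacuoles began expelling their contents. Some of the originals vanished, and the escaping bacteria started new ones. Count at twenty-six hours and you will fall short by something like a factor of four.

Fortunately, getting out requires bacterial protein synthesis. So at sixteen hours, add 105 micromolar chloramphenicol, leave it there, and fix at twenty-four to twenty-six hours. Each vacuole then stands for one infectious unit. We know this clock for only one strain in these cells. Elsewhere, find when hourly supernatants first infect fresh cultures, and treat two hours sooner.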